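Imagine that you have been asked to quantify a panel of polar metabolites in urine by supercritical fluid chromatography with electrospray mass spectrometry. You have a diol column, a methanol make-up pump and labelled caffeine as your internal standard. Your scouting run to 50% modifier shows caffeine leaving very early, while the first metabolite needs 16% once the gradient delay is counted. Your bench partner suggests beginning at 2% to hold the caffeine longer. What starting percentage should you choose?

An electrospray can pulse when the mobile phase feeding it is mostly carbon dioxide. A peak arriving then may turn up punctually every time and still give a different area, even with your make-up pump running. Now remember that you divide every metabolite by that peak. Independent relative errors add in quadrature, so you square each, add them and take the root. A noisy standard therefore spoils the entire panel.

So let the first metabolite choose your start. It needs 16%, and you begin a few points lower, around 12%.

The evidence for this is still slim, and columns and interfaces differ, so test it. Make about six injections of spiked urine at 12% and six at 2%. Compare the relative standard deviations of the caffeine area, the metabolite areas and the ratios, and confirm that your first metabolites still separate. What if caffeine now runs into the solvent front, or dividing by it adds scatter? Then choose a labelled standard that elutes among your metabolites.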